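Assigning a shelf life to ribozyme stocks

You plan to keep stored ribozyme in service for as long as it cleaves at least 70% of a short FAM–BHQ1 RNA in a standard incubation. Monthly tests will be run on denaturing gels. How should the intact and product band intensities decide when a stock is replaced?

Calibrate the intact band before applying the limit. On a gel, it can exceed half the product's brightness per molecule. Assuming strong quenching can therefore condemn good stock, while uncorrected intensities can pass weak stock.

Include equally loaded time-zero and fully cleaved samples on your gel. Scan unstained, subtract background and divide the cleaved standard's product intensity by the time-zero intact intensity to get f. Score each test as P/(P + f × S), where P is product intensity and S is intact intensity. Replace the stock when this value falls below 0.70.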